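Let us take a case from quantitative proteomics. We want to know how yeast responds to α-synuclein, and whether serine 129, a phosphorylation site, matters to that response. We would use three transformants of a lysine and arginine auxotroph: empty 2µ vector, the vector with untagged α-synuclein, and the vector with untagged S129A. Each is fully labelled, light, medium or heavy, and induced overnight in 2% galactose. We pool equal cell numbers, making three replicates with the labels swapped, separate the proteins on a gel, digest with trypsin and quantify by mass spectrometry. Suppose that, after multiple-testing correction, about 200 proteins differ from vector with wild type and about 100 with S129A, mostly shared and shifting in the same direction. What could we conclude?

In this kind of labelling, each tryptic peptide appears as a light, medium and heavy triplet. Because the cells are pooled before extraction, losses on the gel and during digestion affect all three strains alike, and swapping the labels separates strain effects from label effects. Every mixture therefore compares each form of α-synuclein with the vector, and also wild type directly with S129A.

We might wonder whether the mutant disturbs fewer proteins simply because there is less of it, since 2µ copy number varies. The constructs share a vector and promoter, so we have no particular reason to expect a large shortfall, and we need not guess. α-Synuclein is itself among the proteins measured. Serine 129 lies in the long C-terminal tryptic peptide, and the other peptides are identical in both forms, so their ratios give us the relative dose in the very cells we analysed. A ratio near one disposes of the question, whereas a substantially lower mutant level would call for transformants with matched expression.

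We can conclude that α-synuclein expression changes the abundance of about 200 yeast proteins, and that S129A provokes a similar, apparently weaker response. The shared changes do not require serine 129 or its phosphorylation, since they occur when the site is absent.

To say how much weaker the response is, we use the direct ratios of wild type to S129A, because a modest fall in effect size can take many proteins below a significance threshold. Halving the list need not mean halving the response. If those ratios show consistently smaller shifts with the mutant at comparable dose, we can say that serine 129 strengthens the response. Phosphorylation would be the natural candidate mechanism, although what we have tested is the replacement of the residue.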